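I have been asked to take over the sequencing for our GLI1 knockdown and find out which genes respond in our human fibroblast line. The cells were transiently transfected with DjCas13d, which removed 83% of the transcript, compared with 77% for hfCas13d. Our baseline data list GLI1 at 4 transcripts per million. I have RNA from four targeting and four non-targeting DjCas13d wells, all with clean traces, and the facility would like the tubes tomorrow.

Target abundance is the first thing I check. Abundant transcripts activate enough DjCas13d to cut bystanders and shift hundreds of genes despite intact rRNA, so for those I would use hfCas13d. At 4 transcripts per million, GLI1 is weakly expressed and offers little to activate the enzyme. Either variant should be acceptable, so I will submit the DjCas13d samples and compare targeting with non-targeting as planned. Because findings vary among labs and no cutoff is established, I will glance at the counts to confirm that the Cas13d transcript held steady.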